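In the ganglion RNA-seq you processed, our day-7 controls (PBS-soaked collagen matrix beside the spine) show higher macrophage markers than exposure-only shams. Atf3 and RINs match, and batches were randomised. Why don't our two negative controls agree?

Most likely they disagree because the collagen matrix is not inert. The sham controls for surgery, while the PBS matrix adds a foreign body that is still recruiting macrophages at day 7. Macrophages clear collagen, and they can also accumulate in nearby ganglia and nerves that the implant probably doesn't touch. Surgery alone can induce Atf3, so matching levels argue against extra axonal injury without making the controls equivalent. Your RINs and randomisation make a processing artefact unlikely.

I would consider three explanations, in this order.

1. The ganglion is responding to the nearby implant. Expect a fairly consistent rise in Aif1, Cd68 and Csf1r across matrix animals, with more macrophages among the neurons. This is a real carrier effect, which a smaller matrix placed further from the foramen may reduce. The cells may serve resorption or repair, so check inflammatory genes before calling them harmful.

2. Reactive tissue came along during dissection. Even a little adherent capsule can shift bulk RNA-seq. Expect uneven samples in which macrophage markers track Col1a1, Postn, Spp1 and Mmp12. The fix is consistent trimming under the microscope.

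3. The matrix or PBS carried endotoxin or a low-grade infection. Strong Il1b, Cxcl1, S100a8 and S100a9 would raise that suspicion. In that case, test the materials and switch to a sterile, low-endotoxin lot.

The quickest check is to plot those genes animal by animal in the existing data. Then stain for Iba1 and CD68 in sections with the surrounding tissue left attached, and count cells per area in both ganglion and spinal nerve. Macrophages between neuronal cell bodies support a ganglion response, whereas a rim outside the capsule points to carryover. If you have no spare tissue, three or four animals per control group should show where the cells sit, and a day-21 or day-28 set would show whether the reaction settles.

For the analysis, keep the controls separate. Use treatment versus PBS matrix for the drug effect, and report PBS matrix versus sham as the carrier effect. Avoid regressing out the macrophage signal, since your treatment may act on those same cells.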